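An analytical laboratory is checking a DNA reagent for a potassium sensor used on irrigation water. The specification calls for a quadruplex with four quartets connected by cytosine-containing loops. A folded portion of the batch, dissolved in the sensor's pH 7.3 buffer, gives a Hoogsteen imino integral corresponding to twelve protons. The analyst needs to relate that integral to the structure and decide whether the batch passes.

Each quartet supplies four iminos of area a, so a conformer with n quartets gives total area A = 4na. Protonation exchange in stacked loop C•C pairs can erase one quartet's contribution near neutrality, leaving A = 4(n − 1)a. Four then reads as three. Cooling may leave this exchange active, whereas acid favors one protonation state. Therefore, titrate the folded portion across pH 4.5–9.4 without reannealing, include several points below 6, and evaluate n = A/(4a) where A/a is largest. This mechanism is inferred and may not apply here, so require a persistent fingerprint and unchanged aromatic conformer ratios before accepting the result.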